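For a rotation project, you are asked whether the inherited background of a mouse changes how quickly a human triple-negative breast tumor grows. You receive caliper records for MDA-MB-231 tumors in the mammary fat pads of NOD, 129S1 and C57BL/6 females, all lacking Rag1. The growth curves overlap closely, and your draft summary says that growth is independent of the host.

Question 1. Is the summary justified?

Answer. No. The finding covers only that site, dose and period. Strains that match in the fat pad can differ subcutaneously.

Question 2. What should you do next?

Answer. Randomly assign matched females of every strain to flank or fat pad at one cell dose. Test the strain-by-site interaction on log volume, allowing for repeated measurements, and give strain ratios with confidence intervals at each site.

Question 3. Why not use the flank alone?

Answer. A stromal gene's effect may appear only in the fat pad. Neither site reveals every host effect.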